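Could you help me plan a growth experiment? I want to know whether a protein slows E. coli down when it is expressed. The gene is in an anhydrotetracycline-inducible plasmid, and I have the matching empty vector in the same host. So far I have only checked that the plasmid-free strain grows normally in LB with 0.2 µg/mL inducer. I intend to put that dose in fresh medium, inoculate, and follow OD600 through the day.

The most important change is to delay induction until OD600 0.5. Anhydrotetracycline present from inoculation can slow cells carrying an empty vector while leaving plasmid-free cells unharmed, so your check would miss it. Comparing induced with uninduced cultures could then blame your protein unfairly, and comparing with an inhibited empty vector could hide a real effect.

1. Start at least three independent overnight cultures each of the construct and empty vector. Include plasmid-free cells without antibiotic.
2. Dilute to OD600 0.05 and grow without inducer.
3. Split each culture when it reaches 0.5. Give one half 0.2 µg/mL inducer and the other the same volume of solvent.
4. Read OD600 immediately and every 30 minutes for four hours, diluting dense samples into the linear range.
5. Growth will soon cease to be exponential, so calculate doublings at a time chosen beforehand, such as two hours: D = log2(final OD / OD at induction).
6. For each culture, calculate ΔD = D(induced) − D(uninduced).
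7. Check that the induced and uninduced empty-vector curves overlap. If they separate, lower the dose or induce later, and confirm that your protein is still made.
8. Compare ΔD between plasmids. A more negative value for the construct indicates inhibition.

Look at the cells under a microscope, since filaments distort optical density. If an inhibitory protein carries a bulky fusion, repeat with a small tag.

This schedule leaves few doublings and may miss mild or slow effects. For a longer window, first induce the empty vector at 0.1, 0.25 and 0.5, and take the earliest density that leaves its growth unchanged. The evidence for 0.5 is narrow and the mechanism is unknown, so step 7 matters in every new host or medium.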